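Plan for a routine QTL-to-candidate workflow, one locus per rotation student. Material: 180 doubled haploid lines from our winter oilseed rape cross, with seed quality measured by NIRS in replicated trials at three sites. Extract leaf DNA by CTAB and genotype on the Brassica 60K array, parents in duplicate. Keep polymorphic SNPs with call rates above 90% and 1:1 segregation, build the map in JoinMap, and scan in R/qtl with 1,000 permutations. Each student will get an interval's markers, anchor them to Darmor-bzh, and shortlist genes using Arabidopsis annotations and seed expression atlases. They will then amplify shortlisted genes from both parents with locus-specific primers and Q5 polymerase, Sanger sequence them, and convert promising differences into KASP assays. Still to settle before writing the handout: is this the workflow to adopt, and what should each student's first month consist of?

A population of 180 doubled haploids tested at three sites should reveal moderate and large seed quality loci, although intervals may contain hundreds of genes. CTAB can carry over leaf polysaccharides, but poor DNA would show as failure across a whole sample. NIRS responds to seed coat colour as well as composition, which is manageable with ordinary rapeseed calibrations. Co-amplification of the similar A and C subgenomes is already addressed by locus-specific primers.

The marker filter has a less obvious effect. Oilseed rape often carries deletions and homoeologous exchanges, in which a segment of one subgenome replaces its counterpart. If one parent lacks a segment, probes specific to it fail in roughly half the lines. Requiring polymorphic calls and a 90% call rate therefore removes real inherited absences along with bad assays. Flanking markers would usually still detect the QTL, so nothing would look wrong, but the clue to its cause would be gone.

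The later steps compound that loss. A deleted gene gives no PCR product, which resembles primer failure, while an extra copy may give a normal Sanger trace. A student could then develop a perfectly good KASP assay for an innocent neighbouring gene. The duplicated parents offer a cheap distinction, because true absence should affect both replicates of one parent and recur across adjacent markers in the same progeny.

The workflow is worth adopting with one change: assess structural variation before shortlisting genes. Recover blocks of parent-specific failures segregating roughly 1:1, map them as presence or absence markers, and inspect array intensities for matching homoeologous gains. Each student should spend the first week anchoring the interval with unfiltered markers, the second examining losses and gains, the third testing any suspected event by copy-specific qPCR, and the fourth shortlisting genes and designing primers. It is very likely that the present filter would hide such segments, though whether one underlies any particular QTL remains uncertain.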